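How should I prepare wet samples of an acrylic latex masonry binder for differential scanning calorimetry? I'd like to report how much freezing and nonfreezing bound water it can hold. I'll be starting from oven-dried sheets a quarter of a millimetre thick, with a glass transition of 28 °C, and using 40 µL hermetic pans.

"Can hold" describes an end state, but you will look only once. Look too soon, and whatever arrives late goes down as missing. Microbiologists face this when the zone around an antibiotic disk is bare after one night, yet slow survivors dot it with colonies a day later.

Your latecomer is probably the water making its way into the dry sheet. Scan before it gets there, and you'll wrongly report that all the bound water is nonfreezing.

Soak weighed pieces in excess deionized water for a week before they see a pan. If you just add water at loading, expect no freezing bound peak and roughly 15–50% less total bound water, even with temperature cycling. Check spare pieces daily for a mass plateau. Then seal a soaked piece, heat, cool and heat between −60 and 60 °C, quantify the next cooling scan, and quote the immersion time alongside your values.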